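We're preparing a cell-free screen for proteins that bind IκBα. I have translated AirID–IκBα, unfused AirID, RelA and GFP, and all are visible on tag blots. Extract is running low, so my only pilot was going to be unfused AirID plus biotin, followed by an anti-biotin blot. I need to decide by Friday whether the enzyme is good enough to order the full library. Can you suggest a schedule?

Spend the extract on labelling RelA, which is a known IκBα partner. Your proposed pilot would leave Friday's decision open: free AirID stays undetectably labelled when active, whereas BioID and TurboID mark themselves.

In the morning, mix the fusion with RelA. Set up controls containing free AirID with RelA, the fusion with GFP, and no-template extract. Allow one hour at 26 °C for binding, then add biotin to 500 nM and leave for three hours.

Blot that afternoon and develop the next day. Order the library if RelA is clearly labelled by the fusion while the controls remain near background, adjusting the labelling time if necessary. AirID–IκBα may itself gain biotin and could run close to RelA, so resolve them carefully or immunoprecipitate RelA after disrupting the complex.

If RelA stays blank, try a distinctly sized AviTag protein with biotin and ATP, with and without enzyme. Enzyme-dependent labelling there means you should revisit binding, fusion orientation and accessible lysines. Another blank points to the ligase, biotin or ATP.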